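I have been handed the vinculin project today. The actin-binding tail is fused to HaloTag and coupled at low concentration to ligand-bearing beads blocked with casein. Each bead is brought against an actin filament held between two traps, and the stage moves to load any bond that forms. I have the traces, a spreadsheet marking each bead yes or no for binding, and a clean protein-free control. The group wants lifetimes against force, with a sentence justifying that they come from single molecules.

What earned a bead its yes? If one event was enough, I may be counting protein that sat on the casein and came off at the first pull. Covalent chemistry doesn't exclude that, and beads that never met protein can't show it. Such beads would inflate the active fraction, and their lifetimes could partly reflect anchor failure.

I don't know how common this is, and the evidence for it is only qualitative. So I need mock beads with no ligand, but with the same casein, full vinculin fusion, washes and assay.

Then I'll rescore the spreadsheet. A yes now requires at least two separate loaded events. Single-event beads get their own column and stay in the denominator, but contribute no lifetimes. If mocks pass, I'll wash harder or raise the cutoff.

I must also check that each bead had time to rebind. At two events per minute, three minutes of contact misses under 2%.

I'm aiming for about one active bead in ten. Lifetimes will come from repeat binders that release in one step throughout tens of events.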